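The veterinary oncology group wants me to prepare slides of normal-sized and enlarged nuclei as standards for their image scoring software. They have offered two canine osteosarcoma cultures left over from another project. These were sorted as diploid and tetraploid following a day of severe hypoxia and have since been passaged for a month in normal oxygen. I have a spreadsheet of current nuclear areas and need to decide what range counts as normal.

I cannot let that diploid label define normal. After severe hypoxia, sorted diploids can acquire tetraploid-sized nuclei during later growth, so I might teach the software to accept enlargement. Whether dog cells do this is something I must test.

I will take my range from never-exposed diploids of matching passage, confirm that they stay stable, and score both donated cultures as log2(area / unexposed median). I will also request early images to look for drift, then recheck size and DNA content in every culture at the passage I actually fix.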